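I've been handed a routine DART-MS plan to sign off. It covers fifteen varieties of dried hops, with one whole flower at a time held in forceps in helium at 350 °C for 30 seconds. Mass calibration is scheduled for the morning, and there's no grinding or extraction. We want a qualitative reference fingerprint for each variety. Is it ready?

What catches my eye is a papery, loosely built sample with nothing between it and the intake. Moving gas lifts off poorly attached material, heat helps to loosen it, and the deposits can bleed into later measurements. Bract fragments or resin glands from one hop could therefore become part of another variety's reference spectrum.

Skipping the grinding doesn't make this safe. Intact dried leaves can scorch and foul a DART inlet with particles, much as powders do. For hops that's my inference, but it's enough to amend the method.

I'll specify 10 mg in the tip of a twice-folded 7 cm filter paper, clamped shut and centred on the gas axis, so that vapours get out and solids don't. Before signing, I'll try one variety in triplicate. Its weakest marker should exceed three times the noise, with no scorching, no specks on the interface and a clean paper blank afterwards.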